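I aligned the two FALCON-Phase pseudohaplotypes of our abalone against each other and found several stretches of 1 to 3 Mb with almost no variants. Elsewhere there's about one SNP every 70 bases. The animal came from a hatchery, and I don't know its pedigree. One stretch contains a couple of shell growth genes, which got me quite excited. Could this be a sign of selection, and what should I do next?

It could be, but recent inbreeding is my best bet. Hatcheries often use few broodstock, and related parents produce megabase runs of homozygosity. The other strong candidate is an assembly artefact, because wherever a haplotig is lacking, both pseudohaplotypes receive the same sequence.

1. Emit FALCON-Phase's unzip-style output and align its haplotigs to the phased primaries to see whether they cover the stretches. Their absence fits either explanation, but tells you the identical sequence was simply copied. Check the original haplotigs too, since FALCON-Phase can trim off ends that don't align, though that alone is unlikely to explain whole megabases.
2. Map this animal's reads to one pseudohaplotype, preferably accurate short reads or HiFi, and plot heterozygosity and depth in 50 to 100 kb windows. Normal depth with few heterozygous calls means real homozygosity. Plenty of heterozygous calls means the assembly lost an allele. Half depth suggests that the other allele was assembled as a separate primary contig, which purge_dups can address, or is deleted or too divergent to map.
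3. If the runs are real, call them with bcftools roh or PLINK. The fraction of the genome in long runs estimates inbreeding, with about 6% expected for offspring of first cousins.
4. To test selection, resequence roughly 20 to 30 animals each from the hatchery and its wild source at 10 to 15×, avoiding siblings. Look for shared haplotypes, low diversity and high FST relative to the rest of the genome, ideally repeated in independent hatchery lines.

Don't lean on the shell genes yet, since a stretch that long holds dozens of genes and could easily include a couple by chance.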